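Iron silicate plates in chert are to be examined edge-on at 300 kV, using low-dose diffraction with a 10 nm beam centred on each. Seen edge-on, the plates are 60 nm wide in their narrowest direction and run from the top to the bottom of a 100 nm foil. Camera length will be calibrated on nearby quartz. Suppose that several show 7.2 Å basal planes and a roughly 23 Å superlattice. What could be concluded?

Scale error is an obvious worry, but the quartz calibration deals with it. These are small crystals in a crystalline host, an arrangement that can bury real reflections and create false ones by double diffraction. That requires both lattices to lie in the beam. For buried greenalite they do, and one lets the beam amorphize the quartz, which succumbs first, before recording.

Here, however, the plates reach both surfaces and are much wider than the probe. The electrons cross no quartz, so the low-dose patterns can be indexed as recorded. The 7.2 Å spacing alone would fit several layer silicates, but together with the 23 Å superlattice it identifies greenalite.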